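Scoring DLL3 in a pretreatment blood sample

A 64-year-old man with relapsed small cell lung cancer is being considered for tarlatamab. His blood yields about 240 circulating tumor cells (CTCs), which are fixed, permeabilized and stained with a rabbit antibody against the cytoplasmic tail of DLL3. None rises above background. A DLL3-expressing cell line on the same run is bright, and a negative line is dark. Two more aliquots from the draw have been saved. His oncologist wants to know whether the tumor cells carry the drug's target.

This stain cannot settle the question, because it examines the part of DLL3 inside the cell and tarlatamab binds the part outside. Altered splicing can apparently change the tail while sparing the drug's binding site, so a tumor that stains negative may still respond. The control lines reveal nothing about this patient's splicing, and counting more cells repeats the same blind spot.

Begin by reporting only what was measured: "DLL3 cytoplasmic epitope not detected on CTCs. The extracellular domain was not assessed, so tarlatamab binding is undetermined. Expression may be low, but a splice variant retaining the drug's binding site is not excluded." Then work through the saved material.

1. Choose an extracellular antibody, preferably matched to the drug's epitope, and validate it under your fixation conditions.
2. Enrich by depleting blood cells, and reserve some cells for RNA.
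3. Stain a pretreatment aliquot with the new antibody, ideally without permeabilization. Include DLL3-only cells that lack leukocyte markers, since many positive CTCs may lack epithelial staining.
4. Set background with healthy donor blood, and divide DLL3-positive CTCs by all CTCs. The 25% cutoff is provisional and needs revalidation with a new antibody.
5. Amplify and sequence the tail-encoding region of the transcript beside a control that stains positive. Total transcript counts cannot separate isoforms.
6. Read the results together. Extracellular staining with altered tail splicing supports a false negative. Negative staining for both domains with little transcript supports low expression in the sampled cells.

Evidence for the splicing explanation is thin, its frequency is unknown, and this workup has not been clinically validated. A low score remains unfavorable on average, but the tail stain alone should not exclude this man from treatment.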